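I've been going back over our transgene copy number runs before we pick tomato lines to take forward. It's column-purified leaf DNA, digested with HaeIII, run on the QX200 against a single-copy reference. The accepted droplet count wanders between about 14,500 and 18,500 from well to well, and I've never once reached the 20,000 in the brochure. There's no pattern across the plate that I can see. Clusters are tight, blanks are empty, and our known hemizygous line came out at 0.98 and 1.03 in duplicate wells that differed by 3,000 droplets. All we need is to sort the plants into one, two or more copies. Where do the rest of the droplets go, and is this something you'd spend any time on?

Nothing is wrong, and I wouldn't spend time on it. Between 14,500 and 18,500 accepted droplets is normal for a QX200, and 20,000 is a nominal figure for droplets generated. Some stay behind in the cartridge, pipette tip or PCR well, a few break or merge during transfer and cycling, and the reader rejects any of the wrong size or shape.

Those losses don't bias the result, because concentration comes from the fraction of droplets that are positive, and your transgene and reference are measured in the same droplets. Your hemizygous control shows this nicely, giving 0.98 and 1.03 despite a difference of 3,000 droplets.

For sorting the plants, I'd use these rules:

- Accept wells with at least 10,000 droplets and clean clusters.
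- Call the nearest whole number when the estimate is within about 0.2 to 0.3 of it and the confidence interval clearly excludes its neighbours.
- Repeat intermediate values such as 1.5 with a fresh digest. If they persist in a primary transformant, sample another leaf, since the plant may be chimeric.

When choosing lines, remember that two copies in a T0 could be at one locus or two, while in a T1 they could also mean a homozygous single insertion. Segregation in the progeny will settle that if you need to know. Otherwise, go ahead and pick from the runs you have.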